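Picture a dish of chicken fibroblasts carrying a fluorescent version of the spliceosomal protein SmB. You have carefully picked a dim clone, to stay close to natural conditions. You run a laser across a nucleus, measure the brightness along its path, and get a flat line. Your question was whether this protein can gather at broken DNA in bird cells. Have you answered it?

You haven't yet, because molecules occupied with splicing may be unavailable, however good the binding sites are. So try freeing some. Inhibit transcription with 50 micromolar DRB for an hour, and separately inhibit splicing with 100 nanomolar spliceostatin A. Also try cells expressing more protein. Divide the track's fold change by the nucleus's, after subtracting background, and compare with vehicle. If all three reveal stripes, supply was plausibly limiting. For SmB that is a hypothesis, so check for faster photobleaching recovery after the drugs. And remember that a stripe you have coaxed out doesn't prove normal accumulation.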